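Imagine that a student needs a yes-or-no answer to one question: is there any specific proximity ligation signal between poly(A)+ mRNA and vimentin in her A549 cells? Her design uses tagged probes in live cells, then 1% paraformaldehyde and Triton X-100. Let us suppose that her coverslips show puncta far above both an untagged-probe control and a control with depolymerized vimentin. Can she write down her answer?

You would reconsider her fixative if she were short of signal or setting up a quantitative assay. For this pairing, methanol followed by acetone produces more puncta than her preparation does, although ordinary staining looks alike. But look at what she is asking. She needs only to know whether specific signal exists, and hers already stands well clear of both controls. She has judged it on the ligation readout itself, and additional puncta could not alter a yes. She should keep her coverslips and report that specific signal is present.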